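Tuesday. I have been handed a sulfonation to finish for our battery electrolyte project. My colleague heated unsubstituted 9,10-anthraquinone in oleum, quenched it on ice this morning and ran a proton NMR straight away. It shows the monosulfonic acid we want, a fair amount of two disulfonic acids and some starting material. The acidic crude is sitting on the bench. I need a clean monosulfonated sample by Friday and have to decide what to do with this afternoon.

I should separate the mixture today and treat this morning's spectrum as a fair account of what is in the flask.

Waiting would be worthwhile with a hydroxyl-rich ring like emodin. Once that compound is out of oleum, its di- and trisulfonic acids revert to a single monosulfonic acid in around three hours in acetonitrile/hexane, without heat. My compound has the same core, but it is unsubstituted. It has no hydroxyl groups to help protonate the carbon bearing sulfur, and both carbonyls deactivate the rings. Removing its sulfonic acid groups would take forcing conditions, so an afternoon of stirring would gain me nothing.

I will divide each resolved integral by its proton count and normalize to the sum, which tells me how much product I can hope to recover. Then I will filter off the insoluble anthraquinone, salt out the less soluble sodium monosulfonate and recrystallize it, checking purity by NMR. If that leaves me short, I will run the next batch to lower conversion to limit disulfonation and recycle the starting material.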